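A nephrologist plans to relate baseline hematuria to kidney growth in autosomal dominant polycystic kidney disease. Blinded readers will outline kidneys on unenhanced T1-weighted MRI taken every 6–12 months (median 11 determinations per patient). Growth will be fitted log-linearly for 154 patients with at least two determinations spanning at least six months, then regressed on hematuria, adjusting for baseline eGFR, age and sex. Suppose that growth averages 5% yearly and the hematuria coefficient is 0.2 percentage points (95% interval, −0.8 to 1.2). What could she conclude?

If this null result were wrong, one step that blinding could not protect would be estimating growth from very short series. With volume errors of roughly 2–3%, two scans six months apart give an annual rate uncertain by about 6–8 percentage points, more than the mean growth itself. However, the median patient has eleven scans over roughly five to ten years, which reduces that error to about half a point or less. Random error in the outcome also widens the interval without systematically pulling the coefficient towards zero, so its cost is already reflected in the reported limits.

To conceal a larger association, short series would have to be systematically biased in one group, for example through transient swelling from cyst bleeding at the first scan. Enough such patients to shift the group mean by a point seems unlikely with follow-up this long. Weighting slopes by precision would be a simple check.

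She could conclude that baseline hematuria shows no detectable association with kidney growth after adjustment for eGFR, age and sex. Against average growth of 5% yearly, the data are compatible with growth 0.8 points slower to 1.2 points faster. A large association is therefore unlikely, although a modest one remains possible.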